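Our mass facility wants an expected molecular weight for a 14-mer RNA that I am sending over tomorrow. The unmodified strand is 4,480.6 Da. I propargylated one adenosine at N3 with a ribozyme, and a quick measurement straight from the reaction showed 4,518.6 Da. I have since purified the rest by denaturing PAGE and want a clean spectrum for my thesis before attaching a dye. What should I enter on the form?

The denaturing gel changes your answer, so enter 4,508.6 Da, a gain of 28 Da. N3-propargyladenosine takes up water and opens to a formamide (+56 Da), then loses its formyl group. After gel purification this appears essentially complete, making your crude value 10 Da too high. The pathway is inferred and its rate is unknown, so have the facility also check 4,518.6 and 4,536.6 Da, with unmodified RNA alongside. The resulting aminoimidazole still carries a reactive alkyne, which you can confirm by copper-catalysed clicking with biotin azide and a gel shift.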